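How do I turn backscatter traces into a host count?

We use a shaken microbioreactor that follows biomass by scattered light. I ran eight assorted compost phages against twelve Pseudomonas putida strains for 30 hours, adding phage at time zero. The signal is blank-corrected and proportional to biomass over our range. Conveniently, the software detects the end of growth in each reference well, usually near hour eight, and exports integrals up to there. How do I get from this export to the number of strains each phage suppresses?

**Best answer:** Export again with the limits set manually to 0 and 24 hours. The automatic endpoint omits any lysis that happens after the reference stops growing, and that matters just as much for backscatter as for absorbance.

Imagine a reference that climbs steadily from about zero to 100 units in eight hours and stays there. Its infected partner matches it until hour 12, then falls steadily to zero by hour 16. Both areas are 400 at hour eight. By hour 24 they are 2,000 and 1,000, so an apparently inactive phage has halved the area.

For each pair, divide the infected integral by its own strain's reference integral, and tally values below 0.8. Check that threshold against replicate references on your instrument. To describe speed, give the time when the running ratio first dips under it.

Only a few phages underpin this advice, so compare both exports and look at the traces wherever the verdict flips. Your extra six hours will help show whether a longer window is needed. Finally, verify positives by dilution plating.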